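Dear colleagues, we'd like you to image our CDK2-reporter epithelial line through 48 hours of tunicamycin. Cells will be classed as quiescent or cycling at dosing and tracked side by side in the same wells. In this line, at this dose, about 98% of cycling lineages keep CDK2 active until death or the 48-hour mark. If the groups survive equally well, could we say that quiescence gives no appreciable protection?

Unequal drug exposure is the obvious worry, but sharing wells takes care of that.

The design also lets one starting label stand for two days of behaviour. When a group splits into differently responding parts, its average can understate a large effect in one of them. Often, stressed cycling cells turn quiescent, survive better and pull their group towards the quiescent result.

That requires a substantial number of converts, and you have about 2%. Even if they survived just like already quiescent cells, a true 50-point gap would still appear as 49.

Your two-group comparison is sufficient. We'll count each starting cell as a lineage, record when its last member dies, and supply Kaplan–Meier curves. Matching survival, with a narrow confidence interval on the difference, would support your statement for this dose over these two days.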